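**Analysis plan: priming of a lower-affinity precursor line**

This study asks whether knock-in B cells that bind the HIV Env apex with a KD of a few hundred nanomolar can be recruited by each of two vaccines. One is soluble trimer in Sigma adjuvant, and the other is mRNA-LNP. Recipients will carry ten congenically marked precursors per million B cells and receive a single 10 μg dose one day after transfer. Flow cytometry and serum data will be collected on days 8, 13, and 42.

**Primary groups.** Protein priming will be judged from spleens after intraperitoneal injection. Priming by mRNA will be judged from inguinal nodes after thigh injection. Intramuscular protein will serve only as a supplementary route control, because this formulation can fail in muscle at a dose that works intraperitoneally. An entirely intramuscular design could therefore misclassify it as inactive.

**Endpoint.** For each mouse, we will express donor cells as a percentage of germinal center B cells, confirming that they bind antigen but not the epitope-knockout probe. Day 8 will assess early protein priming, day 13 the two formats, and day 42 persistence.

**Negative calls.** We will report no detectable protein priming only if the intraperitoneal group lacks both specific donor cells and epitope-specific IgG, while an intraperitoneal control at about 100 precursors per million responds. Host germinal centers will not validate a negative.

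**Interpretation.** At this affinity, a real protein response may be roughly an order of magnitude below the mRNA response. Any ratio will be attributed to the complete regimens. Because evidence for the route effect is limited, both protein groups will be reported separately.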